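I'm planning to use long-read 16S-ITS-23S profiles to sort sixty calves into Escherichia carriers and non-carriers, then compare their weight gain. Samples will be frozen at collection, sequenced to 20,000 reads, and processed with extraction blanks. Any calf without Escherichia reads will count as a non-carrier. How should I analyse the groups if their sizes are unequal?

Best answer. People will ask about reagent contamination, but your blanks address that. Before choosing a test, notice that one group is defined by what a single amplification fails to show. Copying a mixture can leave particular members out. In reptile blood, primers for the parasite Hepatozoon favour a related parasite when both occur, so infected animals look negative. Your non-carriers could similarly include heavy carriers, distorting the weight comparison.

Long-read 16S-ITS-23S sequencing can return zero for a genus at around 10% or more, even when other calves test positive. Neither they nor your depth put a ceiling on the negatives. The cause is unknown and labs have mixed results, so check yours. Run Escherichia and total bacterial qPCR on the same DNA, with known positives and your blanks. Define the groups by that assay's validated detection limit, then compare them with a method allowing unequal sizes.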